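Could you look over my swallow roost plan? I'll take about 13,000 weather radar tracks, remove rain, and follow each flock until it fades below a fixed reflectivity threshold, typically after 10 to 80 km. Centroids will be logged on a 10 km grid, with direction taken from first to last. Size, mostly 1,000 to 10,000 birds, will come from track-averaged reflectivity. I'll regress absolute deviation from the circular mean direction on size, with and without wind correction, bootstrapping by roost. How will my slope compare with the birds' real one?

Picture a swallow leaving at dawn. It climbs, spreads away from its neighbours and starts feeding. It vanishes from your record when the surrounding birds become too sparse to cross the threshold. Among 10,000 birds, that generally happens farther out than among 1,000, even if everyone steers identically.

Your grid turns that difference into angular error. Rounding both endpoints gives roughly 4 km of sideways uncertainty, or about 20 to 25 degrees over 10 km and 3 degrees over 80 km. Because you take absolute deviations, this noise raises the average. With a true directional spread of 30 degrees, the shortest tracks would gain roughly 6 degrees of mean deviation and the longest almost none. A broader spread would shrink the gap, but it could still rival the effect you want. Wind correction and bootstrapping leave it intact.

Expect your slope to be more negative than the real one, possibly negative when the truth is zero. Recover unrounded centroids and measure bearings over the same early interval for all flocks, estimating size then too, so fading tails don't dilute it. If only gridded positions exist, simulate size-independent headings with your actual track lengths and grid, and compare your slope with that null.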